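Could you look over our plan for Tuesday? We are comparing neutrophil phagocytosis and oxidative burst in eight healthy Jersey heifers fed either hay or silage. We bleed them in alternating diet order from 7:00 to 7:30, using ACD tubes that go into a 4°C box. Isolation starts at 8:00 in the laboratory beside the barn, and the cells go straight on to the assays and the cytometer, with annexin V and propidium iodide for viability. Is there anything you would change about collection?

Most people would simply chill the tubes and process them together, and here that is right. Trouble arises when cattle blood waits more than about three hours before isolation, because neutrophils enter apoptosis despite cold and ACD. A tube held until evening can have roughly a third of them dying. Your first tube is drawn at 7:00 and isolation begins at 8:00, so the longest wait is one hour, and alternating the diets already balances it. Keep your timetable, isolate all eight samples as one batch, and compare the diets as planned.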